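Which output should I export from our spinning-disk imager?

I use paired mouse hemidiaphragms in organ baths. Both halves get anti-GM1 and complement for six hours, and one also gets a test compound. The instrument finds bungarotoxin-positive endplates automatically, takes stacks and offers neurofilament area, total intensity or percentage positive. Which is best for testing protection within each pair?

Any of those outputs could make a working compound look useless, because injured neurofilament can persist as bright fragments that the software counts as surviving nerve. Export the stacks themselves. Evidence for this is limited, so compare injured with uninjured tissue first. If fragments remain, fix your criteria and blindly label at least 100 bungarotoxin-selected endplates per half as continuously branched, fragmented or empty, checking gaps across planes. Calculate 100 × continuously branched / total, then compare halves within each mouse. A terminal in pieces counts as injured however strongly it stains.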